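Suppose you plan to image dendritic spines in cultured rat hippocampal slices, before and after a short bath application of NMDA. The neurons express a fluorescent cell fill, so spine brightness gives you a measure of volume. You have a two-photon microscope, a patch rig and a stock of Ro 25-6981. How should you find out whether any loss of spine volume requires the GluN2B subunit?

Start with what produces each measurement. A current requires agonist to bind and ions to cross the channel. In acute hippocampal slices from juvenile mice, NMDA-induced shrinkage requires agonist binding to GluN2B and signaling through its cytoplasmic tail, but it continues with the pore blocked. It follows that a drug can lower the current without interrupting the shrinkage signal.

Ro 25-6981 does just that in those slices. At 30 µM it halves the current, yet spines shrink normally. Conantokin-G, which competes for the GluN2B glutamate site, removes most of the shrinkage, as does deleting the subunit. A negative result with Ro 25-6981 alone could therefore mislead you, so build the experiment around a comparison.

1. Interleave sister cultures among vehicle, 30 µM Ro 25-6981 and 2 µM conantokin-G.
2. Start each treatment 40 minutes before recording and maintain it to the end.
3. Image a baseline, apply 20 µM NMDA for 3 minutes, and track the same spines for an hour.
4. Divide each spine's final volume by its baseline volume, and confirm that vehicle-treated spines shrink.
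5. Compare each drug with vehicle. If only conantokin-G suppresses shrinkage, the answer depends on the inhibitor, and Ro 25-6981 gives you no grounds to dismiss GluN2B.

Is this sure to work? You can rely on conantokin-G with bath NMDA in acute slices from mice about 25–35 days old, where you should expect it to reduce a loss of roughly 15% to a few percent. That outcome is not established for rat cultures, so here the recipe is something to try, with the three groups as its check. The drug's selectivity is also incompletely characterized. Run the comparison first, and if you need a firm subunit assignment, follow it by deleting GluN2B in scattered neurons.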